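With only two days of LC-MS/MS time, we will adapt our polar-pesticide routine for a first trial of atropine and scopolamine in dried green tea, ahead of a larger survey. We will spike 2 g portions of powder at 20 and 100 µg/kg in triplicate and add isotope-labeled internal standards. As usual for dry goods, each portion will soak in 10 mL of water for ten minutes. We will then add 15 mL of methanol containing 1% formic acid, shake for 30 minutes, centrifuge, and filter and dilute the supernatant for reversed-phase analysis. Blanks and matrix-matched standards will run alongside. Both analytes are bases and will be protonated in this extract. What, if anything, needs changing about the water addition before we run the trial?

Let's start with whether there's enough water. Tea powder might take up two or three times its weight, so 2 g holds perhaps 4 to 6 mL. Ten should wet it with liquid to spare, and particles a few tenths of a millimetre across should hydrate within minutes. The absorbed water still mixes with the methanol, so we end up with about 25 mL at 60% methanol, which suits these protonated alkaloids well.

Could anything happen during the soak, before the acid arrives? They're both esters, so I'd think about hydrolysis. But that needs alkali, heat or an enzyme to be fast. Tea infusions are mildly acidic, green tea has been heated to inactivate its enzymes, and we're only waiting ten minutes. The labeled standards are already in, too, so they'd track any loss from solution.

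Then does the water dilute the acid too far? We're adding about 150 µL of formic acid, or 4 mmol, ending at 0.6%. I'd put the tea's buffering over this range at a millimole or so, and both bases remain protonated even at pH 5. There's plenty of margin. Acid and methanol also work against binding to the leaf and its polyphenols, and they get thirty minutes of shaking to do it.

What about signal? The low spike gives 40 ng in 25 mL, so 1.6 ng/mL, or 0.16 if you dilute tenfold. I'd expect that to be within reach for compounds that ionize this well, and dilution also lowers the methanol enough to help peak shape. Caffeine and catechins will come along and may suppress the response, but they'd dissolve with less water too, and your labeled and matrix-matched standards correct for that.

So I wouldn't change anything about the water. Keep the 10 mL and the ten-minute soak, and run the trial as planned.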